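A glycobiologist would naturally assume that deleting COSMC, the supposedly essential helper of a sugar-building enzyme, eliminates that enzyme's product. Yet faint staining can remain, probably because a related helper takes over inefficiently.

Similarly, deleting a bacterial defence against foreign DNA may barely improve DNA uptake, because the deletion can awaken a second, previously silent nuclease. In both cases, a substitute makes the missing component seem less important.

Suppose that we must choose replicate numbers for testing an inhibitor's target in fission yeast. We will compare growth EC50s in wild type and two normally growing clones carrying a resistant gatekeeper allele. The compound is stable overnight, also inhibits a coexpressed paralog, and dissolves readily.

Here too, an outcome survives an alteration that a substitute could conceal. Gatekeeper changes can halve activity, and the paralog might fill in as the second helper or nuclease does. Because the drug reaches this substitute, resistance could be cancelled or reversed, falsely clearing the target. Such compensation is inferred from one parasite kinase and needs checking in yeast, but replication cannot remove it.

First measure phosphorylation of a separate substrate by equal amounts of each enzyme. Then budget for four curves per strain: the original compound, a selective paralog inhibitor, a paralog-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Repeat independently until 1.5-fold shifts are resolvable. Hypersensitivity to the paralog inhibitor, but not the last two, would support compensation.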